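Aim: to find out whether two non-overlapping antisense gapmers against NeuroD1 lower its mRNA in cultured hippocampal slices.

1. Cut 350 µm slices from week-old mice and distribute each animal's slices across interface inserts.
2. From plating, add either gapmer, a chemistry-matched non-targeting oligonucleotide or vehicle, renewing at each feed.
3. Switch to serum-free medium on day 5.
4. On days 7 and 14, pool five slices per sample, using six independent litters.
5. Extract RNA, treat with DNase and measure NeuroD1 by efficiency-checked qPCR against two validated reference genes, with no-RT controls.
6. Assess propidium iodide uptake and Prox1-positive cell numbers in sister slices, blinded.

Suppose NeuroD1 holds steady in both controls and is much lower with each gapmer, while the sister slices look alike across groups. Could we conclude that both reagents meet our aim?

A fall in NeuroD1 mRNA from pooled slices could reflect less transcript per cell or fewer cells expressing it. That distinction matters because NeuroD1 is abundant in developing dentate granule cells and supports their survival. Propidium iodide alone could miss cells that died and were cleared earlier, but Prox1 counts would reveal a substantial cumulative loss. With both measures alike across groups, cell loss is an unlikely explanation for a large decrease.

NeuroD1 also changes as granule cells mature, and serum withdrawal could shift its expression. However, every group undergoes the same medium change, slices from each animal are spread across inserts, and both controls hold steady. A subtler change in maturation caused by the gapmers remains possible, but the aim asks only whether they lower the mRNA, without requiring proof that every part of the decrease comes from direct cleavage.

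General oligonucleotide toxicity is addressed by the chemistry-matched control. Sequence-specific effects on other transcripts are not, yet two unrelated sequences are unlikely to lower NeuroD1 through coincidental off-target actions. Poor penetration into the tissue would tend to hide knockdown, so it cannot explain a positive result.

The measurement itself also looks secure. The NeuroD1 coding region lies within one exon, making genomic DNA a relevant contaminant, but DNase and no-RT controls cover this. Gapmer carried through extraction could interfere with reverse transcription or amplification near its binding site, although purification and two separate target sites make that an improbable explanation for both results. Checked efficiencies and two validated reference genes limit normalization errors.

None of these risks is strong enough to overturn the proposed reading. It is reasonable to conclude, with high confidence, that both gapmers lower NeuroD1 mRNA in these cultured slices at the times when the decrease is seen. That conclusion does not extend to protein levels or function, which the aim does not require. The work should go ahead as planned.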